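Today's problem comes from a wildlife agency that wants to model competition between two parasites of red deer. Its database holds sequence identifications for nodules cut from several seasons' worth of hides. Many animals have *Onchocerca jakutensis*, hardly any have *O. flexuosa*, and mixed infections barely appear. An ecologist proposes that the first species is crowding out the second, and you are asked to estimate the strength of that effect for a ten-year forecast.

Get the carcasses examined along with their hides before you fit anything. As a deer is skinned, *O. jakutensis* nodules lift away with the hide, while *O. flexuosa* nodules largely stay in the fascia covering the back muscles. An animal with both can therefore enter this database as a single infection, and your model would mistake that for competition. More sequencing will not recover the missing worms.

Here is how you collect what you need. First, arrange to be present at skinning, ahead of trimming. Select animals whether or not they show nodules, and tag hide and carcass to match.

Second, search the inner hide, concentrating on the lower back and thighs. Then work along the carcass fascia from the shoulder blades to the sacrum, and cover the thighs too.

Third, write down each nodule's surface and region. A surface you could not see goes down as unexamined.

Fourth, if the model also needs species that form no nodules, take roughly 8 by 10 centimetres of skin from the carpal joints and sternum. Methylene blue shows up free worms such as *O. skrjabini*, although subtilisin digestion of shaved skin is more dependable.

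Fifth, identify worms from both surfaces using morphology and nd5 or cox1. Don't name them by location, because even *O. jakutensis* can lie free over the sternum. Bear in mind that *O. garmsi* may have no reference sequence.

Finally, cross-tabulate species and surface. The evidence for this separation is limited, so see how well it holds with your processor. Calculate each prevalence from deer examined in the appropriate tissue, and count mixed infections among those examined on both surfaces.

What about the old records? They still tell you about *O. jakutensis*. But even for a season with no *O. flexuosa*, you cannot use the upper 95% limit of 3/(n × s) for n deer, because the detection probability s is unknown and perhaps close to zero. Tell the agency that the supposedly displaced worm could still be common.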